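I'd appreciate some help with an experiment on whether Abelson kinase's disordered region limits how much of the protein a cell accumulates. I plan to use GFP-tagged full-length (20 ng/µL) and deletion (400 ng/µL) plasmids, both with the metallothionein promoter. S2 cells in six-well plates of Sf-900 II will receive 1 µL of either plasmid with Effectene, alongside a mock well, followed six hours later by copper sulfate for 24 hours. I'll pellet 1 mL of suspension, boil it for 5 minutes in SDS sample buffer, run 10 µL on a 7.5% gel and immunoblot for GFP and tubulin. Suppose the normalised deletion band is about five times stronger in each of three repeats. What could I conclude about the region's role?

Comparing constructs by transient transfection relies on the wells receiving similar numbers of plasmid copies, packaged in similar complexes. Equal volumes achieve that only with matched stocks. Yours deliver 20 ng of full-length plasmid and 400 ng of deletion plasmid, a twentyfold difference by mass and slightly more by copy number.

Effectene protocols are also built around set ratios of DNA to enhancer and lipid, with roughly 400 ng per well in this format. Your deletion well fits that, while the full-length well has either far fewer complexes or very different ratios. The deletion will probably reach more cells and deliver more copies to each. Tubulin counts transfected and untransfected cells alike, so it corrects neither effect, and the shared promoter doesn't equalise template dose.

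Expression needn't scale linearly with DNA, but a twentyfold excess could easily produce a fivefold stronger band with no contribution from the region. All three repeats would carry the same bias. Nor can you divide by twenty and infer that the deletion accumulates less, because the dose response is unknown.

You therefore couldn't conclude anything about the region's role from this result. Use equimolar plasmid amounts with the same total DNA and reagent volumes, ideally by making a more concentrated full-length preparation so that both wells get roughly 400 ng. Include a fixed amount of a cotransfected marker such as mCherry, then normalise to it or compare GFP at matched mCherry levels by flow cytometry. A difference that persists would support the region limiting accumulation.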